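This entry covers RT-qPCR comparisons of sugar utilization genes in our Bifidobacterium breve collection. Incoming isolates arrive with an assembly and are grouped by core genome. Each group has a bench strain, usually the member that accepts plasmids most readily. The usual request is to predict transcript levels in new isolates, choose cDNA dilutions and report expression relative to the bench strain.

Qualify the bench strain before using it as a calibrator. Restriction-modification systems often travel on mobile elements, so a shared core genome does not guarantee shared methylation. In group B Streptococcus, SagCOH1II blocks transformation and raises nanR transcription, and about 90% of CC17 isolates carry it. The convenient strain BM110 lacks it and expresses nanR like a deletion mutant.

1. Compare the bench strain's restriction-modification genes with those of its group, counting only intact coding sequences. It may accept plasmids because it lacks a system that its relatives have.
2. Screen every isolate by PCR or from its assembly. Then digest genomic DNA with an enzyme blocked by the relevant methylation, because a gene can be present but inactive. Carrier DNA should resist cutting, and noncarrier DNA should be cut.
3. Search immediately upstream of the target for the recognition motif, since a site there makes a direct effect plausible. Methylation-aware sequencing can confirm that it is modified.
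4. Estimate the carriers among n independent isolates as n × p, where p is prevalence. This tells you how many may differ from a noncarrying calibrator.
5. Run a cDNA dilution series on one carrier and one noncarrier before fixing dilutions, because these depend on the size of the effect. At full efficiency, an F-fold increase lowers Cq by log2(F) cycles.
6. Include both controls in every run and compare normalized expression by carriage, with isolates as the replicates. Noncarriers should cluster with a noncarrying bench strain. If they do not, look for another cause.

Do not presume an effect. Methylation can raise or lower transcription, and most sites do neither. Even the nanR example rests on one genetic background and few natural isolates, so let your own comparison decide. If all strains share the same active systems, calibrate as usual.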